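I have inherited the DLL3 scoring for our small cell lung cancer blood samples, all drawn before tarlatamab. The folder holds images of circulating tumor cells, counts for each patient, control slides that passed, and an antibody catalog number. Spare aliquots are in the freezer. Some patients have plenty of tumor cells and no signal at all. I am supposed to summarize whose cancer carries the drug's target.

A cell lights up when the small patch of protein that the antibody recognizes is present and accessible. A dark cell may therefore lack DLL3, or lack only that patch. My first job is to look up the epitope, since tarlatamab binds outside the cell and some staining antibodies bind the cytoplasmic tail.

If ours binds the tail, altered splicing could blank every cell in a patient who would still respond. The controls would pass anyway, because they splice their own transcripts, and scoring more cells would repeat the error. Evidence for this is slim and its frequency is unknown, so I need to check our samples directly.

I will stain spare aliquots with a validated extracellular antibody, preferably without permeabilizing. I will also amplify and sequence the tail-encoding part of the transcript beside a control that stains, since total counts hide isoforms. Surface signal plus an altered tail would point to a missed target. Neither domain staining, with scant RNA, would point to low expression.

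Until then, I will enter tail-negative samples as "cytoplasmic epitope not detected, tarlatamab binding undetermined", adding that this alone should exclude nobody.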